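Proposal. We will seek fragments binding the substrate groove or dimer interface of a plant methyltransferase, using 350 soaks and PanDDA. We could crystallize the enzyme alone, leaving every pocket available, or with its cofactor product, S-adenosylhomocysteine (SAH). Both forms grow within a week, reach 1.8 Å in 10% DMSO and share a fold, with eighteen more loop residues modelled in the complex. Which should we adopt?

Review. Most readers will ask about solvent tolerance, but both forms diffract well in DMSO.

My concern is that candidates are defined by their difference from a common background. If that background is itself changeable, a large survey can yield more impostors than true cases. Genotyping single nuclei from amplified RNA can likewise find mutants in lineages that should have none, possibly because copying artifacts are accepted as real molecules.

Your likely source of impostors is those eighteen residues. If they wander in the empty enzyme, PanDDA may report them in crystal after crystal, inflating the hit count and hiding weak binders. Well-diffracting apo crystals of an NAD enzyme can fail for this reason, although extending that to a methyltransferase is an inference.

I recommend the SAH complex, because filling the cofactor site should hold the loops still and you have no need of that pocket. Add SAH before setting drops, keeping its free concentration above twenty times Kd for over 95% occupancy, and leave out substrate. Inspect SAH and loop density after a mock soak, and include SAH in the soaks if it fades. Please also budget for a pilot of about 40 solvent-only crystals and a few fragments, making the full screen conditional on the absence of recurring loop events.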